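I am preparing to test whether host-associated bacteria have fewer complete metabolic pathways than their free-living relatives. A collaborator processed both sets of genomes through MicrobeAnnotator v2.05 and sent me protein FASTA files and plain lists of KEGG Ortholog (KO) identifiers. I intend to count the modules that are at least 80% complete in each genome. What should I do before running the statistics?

Two annotation errors could push modules across your 80% line, and bare identifiers reveal neither.

The first creates false steps. Where KOfam supplies no bit score threshold, this software counts any hit at all. Ask your collaborator for the exact release's profile metadata, and subtract every KO without a numeric threshold from both sets. Treat modules that hinge on them as unassessed, unless you can run each profile against its source sequences and use their lowest score as the admission requirement.

The second hides real steps, because divergent proteins fall short of established thresholds. If your host-associated lineages are less studied, this could mimic pathway loss. Search the proteins again, saving all hits, and keep those that pass. For proteins left over, consider matches scoring at least 50% of threshold with e-values up to 1e-5. Add the KO when only one is represented, and leave conflicts blank.

Count modules after giving each protein its accepted hit with the lowest e-value. The 50% figure is not a proven optimum, so run your test with and without the recovered calls.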